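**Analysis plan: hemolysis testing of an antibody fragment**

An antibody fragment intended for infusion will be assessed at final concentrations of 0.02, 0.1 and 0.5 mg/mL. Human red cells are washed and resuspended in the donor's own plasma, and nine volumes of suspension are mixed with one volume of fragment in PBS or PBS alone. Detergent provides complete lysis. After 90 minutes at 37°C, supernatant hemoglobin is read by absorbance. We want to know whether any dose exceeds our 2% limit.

The PBS vehicle wells will define 0% hemolysis. A vehicle baseline can understate activity when washed cells sit in protein-free buffer, because the test protein may protect against background lysis that continues in the controls. Here the cells are suspended in plasma, so every well already contains abundant albumin and the fragment adds little to total protein. A separate inert-protein control is unnecessary.

Vehicle, fragment and detergent wells will be run together for each donor, with the same cell density and plasma fraction. This also keeps the contribution of plasma color constant. Using mean replicate absorbances, we will calculate:

Percent hemolysis = 100 × (A_fragment − A_vehicle) / (A_detergent − A_vehicle).

Results will be reported by donor and dose, together with replicate variability and raw vehicle readings. A dose will pass if it remains at or below 2% for every donor, and values too close to the limit to classify will be remeasured. Readings that match vehicle will be reported as no detectable hemolysis in plasma under these conditions.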